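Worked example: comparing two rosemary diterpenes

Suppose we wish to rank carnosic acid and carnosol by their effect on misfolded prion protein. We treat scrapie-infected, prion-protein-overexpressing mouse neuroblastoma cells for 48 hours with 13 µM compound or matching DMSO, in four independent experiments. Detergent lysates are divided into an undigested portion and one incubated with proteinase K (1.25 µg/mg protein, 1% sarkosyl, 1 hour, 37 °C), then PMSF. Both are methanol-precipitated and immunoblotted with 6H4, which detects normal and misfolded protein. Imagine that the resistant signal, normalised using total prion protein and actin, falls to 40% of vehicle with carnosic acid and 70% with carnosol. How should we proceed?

The resistant signal has fallen by 60% with carnosic acid and 30% with carnosol. Before ranking them, we should consider what that signal contains. The proteinase K dose is mild, the cells overexpress prion protein, and 6H4 would detect any normal protein that survived digestion. Could such a remainder produce the difference?

All samples receive the same enzyme-to-protein ratio, and normalising to total prion protein allows for changes in expression. Surviving normal protein should therefore add a similar background to each lane, which makes both compounds look weaker without changing their order. Suppose, for illustration, that it contributed 20 of the vehicle's 100 units. The corrected values would be 20/80, or 25%, for carnosic acid and 50/80, or about 63%, for carnosol. Reversing the order would require appreciably poorer digestion specifically in carnosol lysates across four experiments, and we have no reason to expect that. The existing blots also distinguish the truncated resistant core, at roughly 19–30 kDa, from the higher-running full-length pattern in the undigested lanes.

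We therefore calculate each treatment's ratio to its own vehicle control and compare the compounds across the four experiments, using a paired analysis of the log ratios. Provided the difference is consistent, we rank carnosic acid above carnosol for lowering protease-resistant prion protein at 13 µM over 48 hours, and take it forward as the lead in a concentration series, with carnosol alongside to compare potency.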